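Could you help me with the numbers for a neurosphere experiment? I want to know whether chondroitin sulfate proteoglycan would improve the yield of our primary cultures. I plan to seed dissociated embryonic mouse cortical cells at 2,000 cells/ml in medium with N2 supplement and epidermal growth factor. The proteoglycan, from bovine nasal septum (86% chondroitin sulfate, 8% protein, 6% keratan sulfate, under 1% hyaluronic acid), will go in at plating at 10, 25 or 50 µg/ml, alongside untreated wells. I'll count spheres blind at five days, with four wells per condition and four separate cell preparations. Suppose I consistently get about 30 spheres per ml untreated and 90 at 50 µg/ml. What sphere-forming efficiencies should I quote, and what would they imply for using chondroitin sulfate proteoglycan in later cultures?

Each millilitre starts with 2,000 cells, which can die, remain single, attach, join another cluster or grow into a counted sphere. Dividing spheres by cells seeded includes all these fates, which is appropriate for a measure of yield, provided the starting count is of viable cells and spheres are scored across the whole well.

One possible distortion is that the proteoglycan changes how cells cluster or attach. At two cells per microlitre, collisions should be infrequent in undisturbed plates, and aggregation is unlikely to supply 60 extra spheres per millilitre. Keeping cells off the plastic could contribute, but that would still give more harvestable spheres. A fixed size cutoff and a look at the well bottoms will show whether the gain consists of healthy spheres or loose clumps.

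The additive also brings in keratan sulfate. At the top dose, the wells receive about 43 µg/ml chondroitin sulfate, 4 µg/ml protein, 3 µg/ml keratan sulfate and under 0.5 µg/ml hyaluronic acid. To explain the effect alone, keratan sulfate would have to be active at about one-fourteenth the concentration of chondroitin sulfate. That is possible but not the likeliest explanation. Moreover, keratan sulfate is a normal part of cartilage proteoglycan, and later cultures would receive the same material. Its contribution would matter for a claim about which chains act, but it would not alter the yield.

The efficiencies to quote are 1.5% untreated and 4.5% at 50 µg/ml, a threefold increase of three percentage points. Consistency across four preparations supports using this product at 50 µg/ml in later primary cultures under the same conditions, or at a lower dose if that performs equally well. These figures describe five-day sphere formation, so a claim of more self-renewing stem cells would need passaging and differentiation tests. If the aim is expansion, also count viable cells at the first passage.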